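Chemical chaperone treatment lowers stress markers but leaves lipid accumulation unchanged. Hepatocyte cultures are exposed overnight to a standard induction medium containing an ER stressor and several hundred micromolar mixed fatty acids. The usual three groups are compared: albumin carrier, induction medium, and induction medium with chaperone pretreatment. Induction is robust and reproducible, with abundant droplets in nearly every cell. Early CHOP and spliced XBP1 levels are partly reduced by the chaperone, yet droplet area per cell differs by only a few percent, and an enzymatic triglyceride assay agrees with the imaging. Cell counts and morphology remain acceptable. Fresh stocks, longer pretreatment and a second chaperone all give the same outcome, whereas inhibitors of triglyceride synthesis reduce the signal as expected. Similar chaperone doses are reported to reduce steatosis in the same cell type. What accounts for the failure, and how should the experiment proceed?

Most likely, the fatty acid load is masking the rescue. At several hundred micromolar, hepatocytes esterify much of the supplied fat whether or not they are stressed, so relieving ER stress can remove only part of the signal. Heavy palmitate plus a stressor may also overwhelm the chaperone, though that is uncertain. Triglyceride synthesis inhibitors still work because they block storage from any source. Your three groups cannot reveal this, because stressor and fat are always added together.

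Run one plate crossing stressor (present or absent) with palmitate (0, 25, 50, 100 micromolar) and your current fat mixture, each with and without chaperone. Include carrier controls and keep albumin and solvent constant. Hold oleate at 25 micromolar across the palmitate series, since a stressor alone may give little lipid to rescue. Proceed with the lowest fat dose at which the stressor clearly adds lipid over fat alone, and express rescue as a fraction of that increment in independent repeats. Higher doses can give a larger increment yet show no rescue. Check the fat concentration in the published studies too, since it may have been much lower.

If the stressor adds lipid at low fat but the chaperone still fails, the stress may be too strong, as the markers fall only partly. Titrate the stressor down in threefold steps, keep the chaperone present throughout, and measure CHOP at the endpoint to see whether protection lasts. Compare with time-matched induced wells, since CHOP can fade on its own.

If no condition gives a stress-dependent increment, try tunicamycin or thapsigargin, whichever you have not used, or report that the chaperone relieves stress without changing lipid storage in this model.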